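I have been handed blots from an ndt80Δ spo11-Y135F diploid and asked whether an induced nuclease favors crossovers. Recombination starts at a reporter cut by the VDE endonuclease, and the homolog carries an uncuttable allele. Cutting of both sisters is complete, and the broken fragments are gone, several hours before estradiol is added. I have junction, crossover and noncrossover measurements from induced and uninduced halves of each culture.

These products descend from one round of cutting. With active Spo11, arrested cells would keep breaking DNA, and the nuclease would probably intercept young intermediates headed for noncrossovers, making subtraction exaggerate crossover bias. I would then need to stop breakage before induction.

Here Spo11 is catalytically dead and the VDE sites are used up, so nothing replenishes those intermediates. I will subtract as usual, dividing induced-minus-uninduced crossovers by induced-minus-uninduced noncrossovers. A ratio near one will mean little bias at this reporter.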